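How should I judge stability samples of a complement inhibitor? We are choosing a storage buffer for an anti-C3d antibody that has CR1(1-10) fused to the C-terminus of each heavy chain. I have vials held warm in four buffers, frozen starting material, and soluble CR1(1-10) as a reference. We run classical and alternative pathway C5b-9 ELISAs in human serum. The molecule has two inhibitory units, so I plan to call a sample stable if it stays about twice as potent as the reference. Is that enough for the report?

**Best answer:** That rule could pass a badly damaged sample. Twofold is reasonable for the classical pathway, but intact material in your format should be roughly 6 to 12 times as potent as the monomer in the alternative pathway.

The likely reason is avidity. Alternative-pathway convertases form on clustered C3b, so when one CR1 unit binds, its partner can reach a neighboring C3b. Classical convertases are built on C4b and seem to gain little. The mechanism is inferred, but you can check the pattern with your frozen material.

1. Convert all concentrations to moles of intact protein.
2. Titrate sample and monomer on the same plate, far enough to reach both plateaus. Handle serum dilution identically for both.
3. For each pathway, calculate R = IC50(monomer) / IC50(sample). The gain per CR1 unit is R/2.
4. Start with limits of about 4-15 for the alternative pathway and 1-3 for the classical. These are judgments that allow for noise, since the 6-12 range comes from one protein family and does not describe lot variation.
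5. Replace those limits once you have independent runs of verified lots, using the mean of log R plus or minus three standard deviations for each pathway.
6. Read the two ratios together. An alternative R of 1-3 suggests lost bivalency even when the classical result passes, so look for clipping. If both are low, suspect overestimated concentration or general inactivation. If a ratio is too high, check for aggregation, concentration error or degraded reference.
7. Confirm the pattern by hemolysis. A single-CR1 fusion and an untargeted bivalent Fc fusion help separate valency from targeting, and the parent antibody should not inhibit.

Measure C3d binding separately, because a high ratio does not show that targeting survived storage. Above all, investigate any buffer that leaves you with only twofold in the alternative pathway.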